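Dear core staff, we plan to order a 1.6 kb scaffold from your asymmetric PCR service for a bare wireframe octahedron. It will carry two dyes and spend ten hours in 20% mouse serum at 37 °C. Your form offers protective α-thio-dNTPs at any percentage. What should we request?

Dear colleagues,

That box lets you turn one beneficial input up freely, and benefits often reverse when side effects overtake them. In bacterial mating, for instance, surplus donors can yield fewer edited recipients, because repeated mating kills them.

Your equivalent of the donor dose is the α-thio share. With a high figure, we could deliver respectable amounts of DNA that would then misfold and degrade, possibly because it pairs more weakly.

Please request 20%, meaning 40 µM α-thio and 160 µM normal nucleotide for each base. Survival is best at about 15–20%, roughly double that of unmodified particles. Folding already suffers at 35%, long before synthesis fails, and more staples won't visibly help. Order unmodified scaffold too, and compare the folded particles by microscopy.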